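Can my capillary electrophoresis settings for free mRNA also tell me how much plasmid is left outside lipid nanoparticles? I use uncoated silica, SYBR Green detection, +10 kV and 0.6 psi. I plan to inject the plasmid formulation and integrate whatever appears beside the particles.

The switch from mRNA to plasmid is what matters. At your settings, free mRNA separates from DNA-loaded particles, but free plasmid hides under their main peak. With a dynamic neutral coating to suppress electroosmotic flow, −10 kV and 0.6 psi bring free DNA out ahead, although all this rests on unquantified traces of a single plasmid. Reverse the polarity, then test whether two known plasmid spikes give the expected increases in a separate peak. If they do, estimate the percentage from intact and fully disrupted aliquots with matrix-matched calibration, rather than from area shares.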